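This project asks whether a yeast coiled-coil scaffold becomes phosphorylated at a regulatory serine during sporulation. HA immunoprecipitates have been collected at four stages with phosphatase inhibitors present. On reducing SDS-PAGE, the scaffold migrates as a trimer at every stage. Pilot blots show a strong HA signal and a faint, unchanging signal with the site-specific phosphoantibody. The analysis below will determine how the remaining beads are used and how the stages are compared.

The scaffold is still a trimer after exposure to SDS and reductant, so it may retain enough structure to conceal the phosphosite on a blot. Good HA detection says nothing about access to that serine. Phosphorylation will therefore be scored on released monomers.

Equal bead portions will undergo prolonged incubation in 2× loading buffer (125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue). Because no universal condition exists, we will begin with 5, 15, 30 and 60 minutes at 95°C, moving to longer, cooler incubations if fragments or aggregates appear. We will adopt the gentlest condition under which nearly all trimer disappears and HA-reactive monomer rises correspondingly.

For each stage, routine and dissociated samples will be run together and probed with both antibodies. Stages will be compared by phosphosignal relative to HA in the dissociated lanes. Masking is documented for very few proteins, and we will infer it only if phosphosignal emerges with dissociation. A negative call will require successful conversion and a detectable phosphorylated control.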